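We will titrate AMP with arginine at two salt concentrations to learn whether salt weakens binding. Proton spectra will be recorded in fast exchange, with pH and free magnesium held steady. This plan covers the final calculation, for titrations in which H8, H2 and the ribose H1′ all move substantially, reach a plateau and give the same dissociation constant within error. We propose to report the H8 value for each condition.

The analysis will use H8 as proposed. The choice of proton matters when signals from one nucleotide give apparent Kd values far enough apart to reverse a comparison, as happens for AMP with glycine in phosphate buffer containing magnesium. In the titrations covered here, protons on both the base and the sugar give large, saturating shifts and matching constants under steady conditions. Any one of them is enough.

For each salt concentration, we will fit H8 to δ = δ₀ + Δδmax·L/(Kd + L), where L is the arginine concentration, δ₀ is the starting shift and Δδmax is the change at saturation. The quadratic binding equation will replace this expression unless Kd far exceeds the AMP concentration. Matched replicate samples without arginine will supply the noise estimate, and bootstrapping will supply confidence intervals.

The report will give both constants and mention the agreement of H2 and H1′. We will conclude that salt weakens binding if Kd rises at the higher concentration by more than the uncertainty of the difference.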